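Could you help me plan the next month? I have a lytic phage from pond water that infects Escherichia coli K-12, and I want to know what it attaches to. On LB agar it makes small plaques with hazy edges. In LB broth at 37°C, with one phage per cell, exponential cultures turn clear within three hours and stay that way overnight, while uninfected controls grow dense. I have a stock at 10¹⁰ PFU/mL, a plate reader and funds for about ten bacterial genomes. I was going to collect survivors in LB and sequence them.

Go ahead in LB. Hazy plaques can be a warning that the medium leaves cells with too little accessible receptor. When that happens, sensitive cells survive and swamp the resistant mutants, and you need different growth conditions before selecting. Your exponential cultures clear in LB and stay clear, so that problem is absent and a search through other media would gain you nothing.

1. Use LB at 37°C for precultures, selection, purification and retesting, since those are the conditions in which you know the phage kills.
2. Grow several cultures from separate colonies to an OD600 of 0.5. Separate origins keep you from sequencing siblings of one mutant.
3. Dilute each and fill 90 wells with cells and 10⁸ PFU in 200 µL total. Start with 10⁴–10⁵ cells per well, plate a dilution to get the true number, N, and include phage-free controls.
4. Seal the plates, shake them at 37°C and read them the next day, checking again later for slow growers.
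5. Count the clear wells, K, and calculate mutant frequency as −ln(K/90)/N. Aim for K between 20 and 80. Raise N if nearly all wells stay clear, and lower it if nearly all grow and the survivors are resistant.
6. Streak survivors from independent cultures three times, confirm their resistance and sequence them alongside the parent. Look for a gene or pathway that is hit repeatedly.
7. Mix each candidate with phage at a multiplicity of infection of 0.01 and measure free phage after ten minutes. A receptor mutant should leave nearly all of it unbound, while the parent should remove much of it.
8. Supply the intact gene and confirm that both adsorption and plaquing return.

Results on medium effects are mixed between labs, so rely on your own check. Include the parent in every resistance test and confirm that it still clears.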